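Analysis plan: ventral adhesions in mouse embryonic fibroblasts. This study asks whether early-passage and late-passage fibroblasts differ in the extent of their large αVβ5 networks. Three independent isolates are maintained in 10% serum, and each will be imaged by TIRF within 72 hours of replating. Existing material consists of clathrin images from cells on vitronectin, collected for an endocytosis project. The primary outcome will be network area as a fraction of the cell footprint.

Plate the cells on fibrillar collagen I, and define networks by integrin and stonin1. In C2C12 myoblasts, collagen produces large networks within three days, whereas vitronectin requires roughly ten. Short vitronectin cultures could thus leave both groups near zero and conceal a difference. The existing images also cannot supply the outcome, since networks are mostly free of clathrin.

A pilot will come first, because collagen's advantage is supported by example images and may not carry over to fibroblasts. We will count the proportion of network-bearing cells on collagen and on vitronectin (5 µg/mL) at 24, 48 and 72 hours, then choose one coating and time for both groups. Serum will stay at 10%.

To prepare collagen, we will work on ice, adding one part 10× DMEM and one part 10× reconstitution buffer to eight parts rat-tail stock at 3–4 mg/mL. The mixture should contain 26 mM sodium bicarbonate and 20 mM HEPES at about pH 7.4. After a 3-minute spin at 9,000 g and 4 °C, it will be spread on prechilled coverslips as thinly as possible, given TIRF's shallow illumination. Coverslips will spend 5 minutes on ice and 30 minutes at 37 °C under 5% CO₂, and will stay wet until seeding. Fixation is provisionally set for 48–72 hours.

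We will stain αV, stonin1, paxillin and clathrin, using αV because good mouse β5 antibodies are scarce. With the clathrin channel hidden, an analyst will mask interconnected, paxillin-negative regions carrying both αV and stonin1, omitting isolated plaques and retraction fibers. The primary outcome is mask area divided by footprint area. The secondary outcome is clathrin-positive area within the mask divided by mask area. Groups will be compared within each isolate.

Cells on Matrigel should lose networks but retain coated pits. Cells depleted of β5 should show diffuse stonin1.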